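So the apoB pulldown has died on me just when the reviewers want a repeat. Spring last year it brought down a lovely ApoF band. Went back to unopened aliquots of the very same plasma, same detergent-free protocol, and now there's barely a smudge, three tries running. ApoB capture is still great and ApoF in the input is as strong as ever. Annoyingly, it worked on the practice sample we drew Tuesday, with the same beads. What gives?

Most likely ApoF has come off LDL during storage. This happens over months at −80 °C, even in unopened aliquots, and the input blot shows only that ApoF is present, whatever it is bound to. Tuesday's fresh sample working largely clears your beads and protocol.

- To check, run old and fresh plasma side by side and blot equivalent amounts of input, unbound material, first wash and eluate for ApoF and apoB. ApoF in the old sample's unbound fraction or wash, despite good apoB capture, supports a lost or weakened association. Compare proportions, since most ApoF normally sits on HDL. Gel filtration is more telling, because released ApoF forms a new peak near 96 kDa, separate from the 470 kDa HDL pool.

- For the reviewers, draw fresh plasma, ideally from the original donor plus two others. Use the same anticoagulant, keep it at 4 °C and do the pulldown within a day, with a control IgG alongside.

- If the original donor is unavailable, use comparable new donors, which also gives you independent replication. I wouldn't spend more aliquots trying to optimize the old plasma.

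Look up how old that plasma was when it first worked, and state the storage conditions in your methods. If you need to bank more, keep it at −80 °C and use it within about two months. For longer storage, 10% sucrose is unproven but worth testing against fresh material over the full period.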